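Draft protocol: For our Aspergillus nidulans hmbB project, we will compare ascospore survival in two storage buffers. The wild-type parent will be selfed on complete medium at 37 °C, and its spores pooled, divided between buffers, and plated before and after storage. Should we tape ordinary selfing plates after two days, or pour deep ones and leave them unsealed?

Comments: Many spores will be inviable from the outset, but your initial plating accounts for that.

One plate format will supply both arms, and a shared condition can shortchange whichever candidate prefers another. The repair enzyme APE1, for unknown reasons, barely cuts peptide-bearing DNA lesions in the buffer that suits ordinary ones. Similarly, taped plates understate the fertility of hmbB deletion strains, which fruit better on deep, unsealed agar.

Such bias requires candidates with different needs. Both your arms come from one wild-type pool, divided after fruiting, so the plates cannot favour either. Extra agar would gain you nothing.

1. Inoculate ordinary plates and tape them after two days.
2. Incubate in darkness until the cleistothecia mature.
3. Clean and crush them, then pool, count and divide the spores.
4. Express survival in each buffer relative to its starting viability.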